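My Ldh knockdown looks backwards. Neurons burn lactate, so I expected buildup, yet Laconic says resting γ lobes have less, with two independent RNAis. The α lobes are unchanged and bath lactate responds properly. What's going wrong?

Probably nothing is wrong. Ldh runs both ways, and your result suggests that resting γ neurons are net lactate producers, so knockdown lowers it. They may still burn lactate when active. Two RNAis and a proper bath response make an artefact unlikely, provided you're reading the direction that bath lactate moves the ratio as more.

Ldh is enriched in γ neurons, so unchanged α lobes are expected. They may also exchange lactate more readily, or simply get weaker knockdown from your driver.

Check with Pyronic in separate flies, expecting more γ lobe pyruvate (lower YFP/CFP). The sensors share fluorophores, so opposite shifts argue against an optical artefact.

To test production, apply 5 mM azide to live brains and compare initial lactate rises, which should be slower in knockdown γ lobes. A slower rise in α too would show that the RNAi works there. If that's ambiguous, try 10 mM pyruvate, which should also yield less lactate after knockdown.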